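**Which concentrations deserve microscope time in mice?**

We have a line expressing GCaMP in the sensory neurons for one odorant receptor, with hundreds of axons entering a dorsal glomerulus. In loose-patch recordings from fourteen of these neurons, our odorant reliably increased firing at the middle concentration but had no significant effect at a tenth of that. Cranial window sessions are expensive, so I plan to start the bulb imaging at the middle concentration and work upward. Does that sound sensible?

Extend the series downward, or you may miss the foot of the curve. Fourteen noisy cells only put an upper limit on the response. A glomerulus combines hundreds of inputs during every presentation, so it can reveal an increase that your patch average missed, despite an imperfect indicator.

Estimate the gain with d′ = Δr√N/σ. Here Δr is a rate increase consistent with your confidence interval and dose-response curve, σ is the firing rate's standard deviation across trials, and N counts the axons actually imaged. A hypothetical single-cell d′ of 0.2 becomes 2 with a hundred axons. Shared fluctuations from breathing, along with optical noise, will reduce that.

Use one region per glomerulus, average ΔF/F across repeats in each mouse, and look for a concentration-dependent signal above the blank, ideally in mitral cells too. The direct evidence is limited and comes from flies, and your two preparations deliver odor differently, so keep diluting until the signal disappears.

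For later drug comparisons, retain the patch curves, since presynaptic inhibition can change terminal calcium independently of receptor sensitivity.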